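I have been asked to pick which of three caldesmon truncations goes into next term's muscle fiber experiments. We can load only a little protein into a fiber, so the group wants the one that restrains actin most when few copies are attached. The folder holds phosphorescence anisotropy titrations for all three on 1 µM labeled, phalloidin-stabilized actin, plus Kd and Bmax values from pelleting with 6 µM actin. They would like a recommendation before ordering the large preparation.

My recommendation will rest on effect per attached molecule, so I need to know how many were attached in the cuvette. Nothing in the folder measures that. Pelleting constants are apparent values, and those from 6 µM may fail at 1 µM for one truncation while holding for the others. If one binds half what I calculate, it will look half as effective, and I could discard our best candidate.

Could I just correct for ligand depletion? Any prediction needs that, but neglecting it underpredicts binding at lower actin, so correcting it cannot cure an overprediction. I need new spins before I rank anything.

1. I will cosediment all three with 1 µM actin, using the cuvette's label, phalloidin, buffer and temperature. A 240 µl sample holds as much actin as 40 µl at 6 µM.
2. I will span each full titration and take v, molecules bound per protomer, from these pellets alone. Overlaying the old predictions will show whether they misled us.
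3. I will turn initial and final anisotropies into angles with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].
4. I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 is bare actin and θsat is saturated actin. Here n roughly counts protomers affected per molecule, and I will claim cooperativity only if the curve clearly beats a line.
5. I will list θ0 − θsat and n separately, then rank by their product, which is the effect per molecule at sparse binding.
6. I will look for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control. FRET alone could miss loose ones.

Evidence for such transfer failures is slim, and all three predictions may hold. The overlay will tell me, and the order can wait until then.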